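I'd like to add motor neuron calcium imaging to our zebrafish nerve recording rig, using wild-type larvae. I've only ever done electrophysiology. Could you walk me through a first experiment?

Start by bathing a skinned larva in Calcium Green-1 AM, then image during your usual nerve recording. This labels most local motor neurons and few other cells, probably by uptake through axons in the muscle. The rig needs a 470 nm LED, GFP filters, a 20× or 40× water objective and a sensitive camera. Feed the camera's exposure output into your digitizer to align frames with bursts.

Dissolve 50 µg of dye in 20 µl of 20% Pluronic F-127 in DMSO and dilute 1:50 in Ringer's. At 4 to 6 dpf, anesthetize a few larvae in 0.02% tricaine and peel the midbody skin on both sides. Leave the muscle intact to spare the axons. Bathe for a full hour in the dark, then wash well.

Choose one with several distinct ventral somata, paralyze it as usual, mount it sideways and record from an intermyotomal cleft. Wash out the tricaine and confirm fictive swimming before turning on the LED.

Acquire 20-second trials at 20 frames per second, with 2×2 binning and the dimmest usable light. Blue light can itself trigger swimming, so let the fish settle, collect five seconds of baseline, then give a brief tail shock. Outline each soma, subtract nearby background, and divide the fluorescence change by baseline to get ΔF/F. Expect rises of roughly ten to a few tens of percent that decay over a second or two, reporting bouts rather than individual bursts.

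If the nerve fires but the cells stay flat, try a stronger stimulus, since large dorsal motor neurons mainly join fast swims and escapes. Very bright cells that never respond are probably damaged, so peel more gently next time. Signals that flip sign across a cell's edge mean movement and call for better paralysis. If loading stays poor, backfill a day ahead by injecting about 1 nl of 20 to 25% Calcium Green-1 dextran (10,000 MW) in 10% Hanks' into each of two or three muscle segments, and record caudal to them. Once this becomes routine, a motor neuron GCaMP line will spare you the loading.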